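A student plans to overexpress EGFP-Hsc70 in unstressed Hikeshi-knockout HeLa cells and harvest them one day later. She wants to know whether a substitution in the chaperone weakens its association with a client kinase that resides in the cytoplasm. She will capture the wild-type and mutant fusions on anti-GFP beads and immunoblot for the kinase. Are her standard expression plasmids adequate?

Construct design should follow the location of the event being measured. In these knockout cells, targeting becomes essential when the aim is to repress an HSF1 luciferase reporter. Hsc70 must enter the nucleus for that task, and the EGFP fusion raises the signal unless it is given a nuclear localization signal.

The student's kinase, however, is cytoplasmic. Untargeted Hsc70 is made in that compartment and needs no import carrier to meet it. Directing the chaperone into the nucleus would only draw it away from its partner.

She can therefore perform a conventional co-immunoprecipitation. She should transfect equal amounts of wild-type, mutant and EGFP-only plasmid, lyse the cells gently under identical conditions, and keep a sample of each input. After blotting, she should subtract the EGFP-only background and divide recovered kinase by recovered Hsc70 fusion. With comparable inputs, a reproducibly smaller ratio for the mutant indicates weaker association. She should proceed with the plasmids she already has.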